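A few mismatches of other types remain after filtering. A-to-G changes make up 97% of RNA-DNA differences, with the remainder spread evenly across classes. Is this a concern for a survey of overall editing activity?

No. An A-to-G share of 97%, with the remainder spread evenly, is a clean result for a survey of overall editing activity. A little residual sequencing error, mismapping and genomic variation is expected.

If the other 3% is divided among eleven mismatch classes, each contributes about 0.27%. Assuming a similar background for A-to-G, roughly 0.3% of your editing calls are false. That is an approximation, but even several times as much would barely affect your conclusions. Tighter filtering would probably cost more real, weakly edited sites than it removed errors.

Keep the filters, report the mismatch spectrum and estimated false discovery rate, and go ahead. To compare samples, use an editing index (G reads divided by A plus G reads over the same set of reference adenosines), since raw site counts depend strongly on sequencing depth.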